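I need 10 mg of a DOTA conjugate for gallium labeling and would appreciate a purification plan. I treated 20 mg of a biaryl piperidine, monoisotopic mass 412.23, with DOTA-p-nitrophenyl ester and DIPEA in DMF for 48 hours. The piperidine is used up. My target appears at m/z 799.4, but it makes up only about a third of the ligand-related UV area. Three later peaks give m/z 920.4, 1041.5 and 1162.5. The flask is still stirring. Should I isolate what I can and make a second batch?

A ladder like this arises when the coupling succeeds but some of the conjugate carries additional p-nitrophenyl groups, probably esterified to the chelator's three remaining acids. Each adds 121.02 and increases retention on C18. The groups come off on heating, so isolating only the 799.4 peak today would throw away material you can readily recover.

1. Confirm the assignment. The neutral masses should be 412.23 + 386.18 + 121.02n. For n from 0 to 3, the protonated ions match all four of your peaks. Any doubly charged ions should lie near 400.2, 460.7, 521.2 and 581.7.

2. Leave the DIPEA and DMF in place, and add no acid, because cleavage should be slower once the base is gone. If you do not know how your ligand behaves in warm base, heat a few microliters first and check them.

3. Bring the flask to 70 °C and stir for 3 hours. This will do more for your yield than any adjustment to the chromatography.

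4. Inject a cooled sample. Look for 799.4 to increase as the three heavier species disappear. Ignore the amount of p-nitrophenol, as excess reagent produces it anyway.

5. If the ladder is still visible, carry on with hourly samples, and stop if breakdown products emerge. Should very dry DMF seem to be the obstacle, you could add a little water to an aliquot, though that remedy has not been tested.

6. Let the flask cool, strip the solvent and purify on C18 with a water/acetonitrile gradient containing 0.1% TFA. Follow p-nitrophenol at 317 nm. Freeze-dry the fractions that reach 95% purity and show no adducts or metal complexes.

Do not count on tripling your recovery, because nitrophenyl absorbance exaggerates the later peaks. The size of the benefit is not well established, so compare the product area in equally diluted samples before and after heating, and weigh the isolated material before deciding on another batch.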